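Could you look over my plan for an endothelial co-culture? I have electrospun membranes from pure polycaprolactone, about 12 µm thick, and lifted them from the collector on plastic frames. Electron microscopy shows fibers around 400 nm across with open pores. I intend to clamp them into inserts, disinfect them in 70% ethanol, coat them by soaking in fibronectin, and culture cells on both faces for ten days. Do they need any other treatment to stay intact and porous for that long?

You can proceed as planned. The thin membranes that need special treatment are those made of gelatin, which must be crosslinked to survive in medium. Humid glutaraldehyde vapor can fuse their fibers, so they can be spun on a thick, soluble polyvinylpyrrolidone mat that seems to absorb the moisture and is removed after mounting.

Your fibers are pure polycaprolactone. They neither dissolve nor swell appreciably in water, and they degrade far too slowly for ten days to matter. They need no crosslinking and no protection from humidity, and your frames provide the handling support.

1. Dry the framed membranes under vacuum at room temperature to remove residual solvent. Do not autoclave them, because the polymer melts near 60 °C.
2. Clamp each membrane into its insert while it is still framed, then trim the excess. Discard any with tears or creases.
3. Immerse the inserts in 70% ethanol for about 30 minutes in the culture cabinet. This also wets the pores of the hydrophobic mat.
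4. Rinse three times in sterile buffered saline. Keep the membranes submerged afterward, because they are hard to rewet once dry.
5. Cover both faces with fibronectin at your usual concentration for about an hour at 37 °C, then equilibrate in medium.
6. Invert the inserts and seed the lower face, keeping it moist while the cells attach. Turn them upright into medium, check for trapped bubbles, and seed the upper face.
7. Carry a coated, cell-free insert through all ten days. Use it as the blank for any permeability measurements, then rinse it in water, dry it, and image it to confirm that the pores match your starting micrographs.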